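When does a good score mean something other than good performance?

Macrophages offered equal numbers of two bacterial strains may swallow more of one. That extra load probably hides weaker stimulation by each bacterium, so the cells release similar amounts of an inflammatory signal and the strains seem equivalent.

Software locating a small infrared image on a stained slide can score positions by how well one pattern predicts the other. Windows mixing bare glass and tissue offer strong contrast, and can beat the correct position even though they pair tissue with glass.

Both scores have a second way to rise.

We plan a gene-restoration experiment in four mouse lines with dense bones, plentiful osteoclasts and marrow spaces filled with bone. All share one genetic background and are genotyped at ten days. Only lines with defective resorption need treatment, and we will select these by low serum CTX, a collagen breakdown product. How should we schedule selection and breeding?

The schedule rests on a pooled output, which can grow with the number of contributors however badly each works.

| Case | Score | Wanted | Extra input |
|---|---|---|---|
| Infection | Signal released | Effect per bacterium | Probably uptake |
| Imaging | Pattern agreement | Location | Glass boundaries |
| Bone | Serum CTX | Resorption per cell | Probably osteoclast abundance |

CTX can exceed twice normal when osteoclasts hardly resorb, so the best candidates for rescue could be rejected. Glass can be identified and penalised, but serum has no equally dependable correction. The osteoclast marker TRAcP 5b makes a doubtful denominator, since the same defect may reduce its release.

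Schedule direct assays for all four lines before expanding any colony. Collect spleens from about six mice per genotype before three weeks of age, when severe mutants may start dying. Allow seven days of osteoclast culture on mineral, and longer on bone slices. Breed for rescue those lines whose osteoclasts form but resorb too little per cell.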